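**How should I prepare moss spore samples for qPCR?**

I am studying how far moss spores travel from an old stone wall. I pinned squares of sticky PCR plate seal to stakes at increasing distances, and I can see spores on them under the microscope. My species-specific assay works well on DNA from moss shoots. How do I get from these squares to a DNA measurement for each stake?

Most people would first soak the squares in acetone or ethanol, evaporate it and extract the remainder. That route can wipe out the qPCR signal altogether.

Instead, curl a 3 × 1 cm cutting into a bead tube, leaving the glue accessible, add lysis buffer and beat it before purifying. Use a seal whose adhesive stays put, such as Microseal 'B'.

For fungi, expect yields comparable to free spores. Moss needs its own check, so dry a known dose onto clean seal and compare its yield with the same dose pipetted directly.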